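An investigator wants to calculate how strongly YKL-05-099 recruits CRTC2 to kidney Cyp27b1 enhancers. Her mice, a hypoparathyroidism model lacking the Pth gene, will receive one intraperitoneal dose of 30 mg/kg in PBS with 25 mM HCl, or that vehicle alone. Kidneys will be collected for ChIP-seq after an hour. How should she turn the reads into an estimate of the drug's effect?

Reads at an enhancer depend on how much CRTC2 is bound and how deeply the library is sequenced. Assuming comparable immunoprecipitation efficiency and little background, reads ≈ k × depth × occupancy, with the same k in both groups.

Normalizing removes depth, and dividing by vehicle cancels k. Thus, fold recruitment = treated normalized read density / vehicle normalized read density. Both groups share the injection and acidic solvent, so the ratio reflects what the drug adds.

In ordinary mice, what it adds includes a rise in parathyroid hormone (PTH), which itself frees CRTC2. Labs differ in their results on this, so with such animals one would check serum PTH over time against vehicle and start with SK-124. These mice have no Pth gene, however, and cannot make the hormone. Its contribution is zero in both groups, leaving no need for a PTH time course or a change of drug to exclude it.

She should run the two groups as planned, confirm that low vehicle counts aren't inflating the ratio, and report it as the drug's effect.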